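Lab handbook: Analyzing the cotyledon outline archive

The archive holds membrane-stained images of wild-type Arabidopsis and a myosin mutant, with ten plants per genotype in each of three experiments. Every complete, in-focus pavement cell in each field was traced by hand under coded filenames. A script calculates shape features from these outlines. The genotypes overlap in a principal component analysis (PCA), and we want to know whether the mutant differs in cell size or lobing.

Analyze the existing measurements with an ordinary genotype comparison. Overlap with wild type needs extra checking when software finds the cells, because it can miss large, highly lobed ones and so conceal increased lobing. Here, every eligible cell was traced by hand and the script only does arithmetic. No cell had to pass automated detection, so a second traced sample is unnecessary.

1. Write down the smallest change in each measure that would matter biologically. This gives you a standard for judging a negative result.
2. Export area, circularity (4π × area / perimeter²) and solidity (area / convex hull area) with the correct pixel calibration. Lobes lengthen the perimeter and leave indentations between them, so both ratios generally fall as lobing increases.
3. Plot each measure by genotype and experiment. Look at the tails as well as the center, because a change confined to the largest cells may barely move an average.
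4. Calculate a mean for each plant. Neighboring cells share a growth history, so counting them as independent replicates would overstate precision.
5. Compare the plant means in a linear model with genotype as the factor of interest and experiment as a block. Test the measures directly, since PCA summarizes overall variation and can hide a modest shift in one feature.
6. Report each difference with its 95% confidence interval. If the intervals for both ratios exclude the changes specified in step 1, conclude that lobing is not meaningfully altered. An interval containing both zero and a meaningful change is inconclusive and calls for more plants.
7. State in the methods that all eligible cells were traced blind to genotype, so readers know which population the result describes.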